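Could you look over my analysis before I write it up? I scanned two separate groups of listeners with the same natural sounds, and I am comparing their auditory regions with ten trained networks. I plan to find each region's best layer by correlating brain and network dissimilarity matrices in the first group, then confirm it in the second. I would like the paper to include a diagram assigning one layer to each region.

Your second group could confirm nearly every assignment and still leave that diagram overconfident. Your method, representational similarity analysis, penalizes layers for features the brain lacks. Regression can weight those away and often prefers other layers. Neither has been shown to be correct, so I suggest this plan.

First, add cross-validated ridge regression from time-averaged activations to each voxel. Divide held-out r² by the product of the measured and predicted reliabilities, and take each listener's median winning layer per region.

Next, keep the networks that beat a spectrotemporal baseline. Turn both sets of winners into depths with (index − 1)/(number of layers − 1), and average within groups.

Most importantly, calculate three correlations over network-region pairs: group against group for your metric, group against group for regression, and metric against metric. If the first two are low, your estimates are noisy. If they are high and the third is much lower, the layers depend on the metric, and another cohort is unlikely to help.

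Draw both mappings side by side, and test regional differences in each with paired signed-rank tests across networks. Put only their common conclusion in your abstract, which may be an ordering of regions without layer numbers.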